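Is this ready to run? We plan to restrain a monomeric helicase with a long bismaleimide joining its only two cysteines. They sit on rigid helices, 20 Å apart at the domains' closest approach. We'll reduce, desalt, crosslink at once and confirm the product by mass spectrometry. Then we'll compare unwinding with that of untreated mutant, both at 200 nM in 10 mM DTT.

The thing to ask of any untreated control is whether it could be getting the treatment by another route, since that would raise the baseline and hide part of the effect. Glioblastoma cells grown with platelet lysate, for instance, can have interferon signalling switched on before any test compound arrives.

With engineered cysteines, that route is a spontaneous disulfide. A pair about 4 Å apart can apparently keep a helicase locked even in 10 mM DTT, and finding an unlocked baseline then takes a reductant titration beside crosslinked enzyme. But the sulfurs must meet to form a bond about 2 Å long, and yours come no nearer than 20 Å.

Your untreated mutant therefore can't lock itself, and it is the right control. Go ahead as written, with both samples at 200 nM in your ordinary 10 mM DTT buffer.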